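A hasty reader of micrographs would conclude that the receptor IL-10RB seldom reaches compartments bearing the autophagy marker LC3, since the two barely overlap in stimulated cells. Yet overlap becomes substantial when bafilomycin slows trafficking and degradation. Each visit is probably too brief for many to be caught in a fixed image.

Yeast prions set a related trap. With protein synthesis halted, a mutant may free extra protein from aggregates without raising the soluble pool, because the aggregates keep taking it back. Release shows only as the flattening of a decline. In both cases, the visible amount is the net result of two opposing flows.

**Worked case**

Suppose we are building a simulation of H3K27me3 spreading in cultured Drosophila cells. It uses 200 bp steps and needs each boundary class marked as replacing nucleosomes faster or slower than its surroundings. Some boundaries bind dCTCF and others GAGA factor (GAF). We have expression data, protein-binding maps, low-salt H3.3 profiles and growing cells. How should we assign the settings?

The H3.3 profile is the convenient choice, but it resembles the fixed image and the soluble pool. Deposition fills it and eviction empties it. Whereas quick removal conceals traffic in the examples, slow removal could exaggerate it here, and the simulation would erase methylated nucleosomes too quickly.

This account is untested, and cannot tell us which classes are affected. That comes from observation: at dCTCF-bound boundaries, H3.3 peaks while metabolically measured turnover drops below that of adjacent chromatin. At GAF sites, both increase. These are averages from one cell line, with no established effect size.

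No drug is needed to trap the protein, because new histones can be labelled directly. Orient the boundaries alike, group them by proteins bound within 1 kb, and obtain CATCH-IT labelling and nucleosome density from the same cell type. Confirm the rise at GAF sites, then set each class from its labelling relative to its flanks, allowing for occupancy.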